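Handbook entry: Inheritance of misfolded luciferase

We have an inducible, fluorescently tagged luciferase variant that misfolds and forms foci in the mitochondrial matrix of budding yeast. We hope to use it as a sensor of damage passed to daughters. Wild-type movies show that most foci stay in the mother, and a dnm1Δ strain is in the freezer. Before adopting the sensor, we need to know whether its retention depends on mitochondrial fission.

1. Make dnm1Δ fzo1Δ the test strain, because it stays tubular. In the freezer strain, continued fusion builds nets that collect aggregates, which can hide or reverse a retention defect. Use that strain only as a morphology control. Dividing by mitochondrial volume cannot correct for unevenly distributed foci.
2. Include dnm1Δ mgm1Δ to probe residual clustering through the matrix, which is thought to be discontinuous in this mutant.
3. Delete DNM1 first to avoid fragmentation and mitochondrial DNA loss. Add the sensor last.
4. Image mitochondria every ten seconds to verify tubules and absent fission.
5. Induce for about 90 minutes to obtain several foci, then follow their number, spread and location for at least 90 more. Fewer bodies mean fewer chances to enter a bud.
6. Score buds receiving any focus in 150–300 cells per strain. Also compare cells with equal starting counts, since load affects inheritance.

Slower clustering and greater inheritance than in wild type implicate remodeling as a whole, because both double mutants also lack fusion. The approach rests on one model protein, so check where your luciferase collects.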